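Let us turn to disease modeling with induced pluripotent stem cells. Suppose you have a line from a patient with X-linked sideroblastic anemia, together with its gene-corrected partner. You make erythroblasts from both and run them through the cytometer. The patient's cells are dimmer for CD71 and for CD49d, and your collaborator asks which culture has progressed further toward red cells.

When erythroblasts lack heme and accumulate iron, both markers can drop even though the cells are less mature. One disturbance may move both, so CD49d cannot vouch for CD71. Evidence for this is limited, so examine your own cells. Score stained cytospins blind, by size and nuclear condensation, and let that decide the ranking. Then supply 1 mM 5-aminolevulinic acid during differentiation and check whether heme and mature forms recover. For later comparisons, replace marker sorting with an earlier harvest of corrected cells that look no more mature than the patient's.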